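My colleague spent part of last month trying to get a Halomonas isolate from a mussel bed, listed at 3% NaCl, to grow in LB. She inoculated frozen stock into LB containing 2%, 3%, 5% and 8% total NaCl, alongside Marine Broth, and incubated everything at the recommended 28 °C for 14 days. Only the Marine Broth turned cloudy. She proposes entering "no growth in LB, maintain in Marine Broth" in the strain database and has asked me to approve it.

The entry is sound. Such a verdict is premature when LB has been tried only at the NaCl level recommended for a marine medium, because Halomonas often needs more salt once the base changes. Her tubes already covered the listed level, 8% and 2%, with enough time and a control showing that the stock was alive. An overlooked salt adjustment is therefore no reason to delay. Approve the entry, list the concentrations tested, and keep the isolate in Marine Broth. She rightly names no missing nutrient, since that would require restoring growth by adding it.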